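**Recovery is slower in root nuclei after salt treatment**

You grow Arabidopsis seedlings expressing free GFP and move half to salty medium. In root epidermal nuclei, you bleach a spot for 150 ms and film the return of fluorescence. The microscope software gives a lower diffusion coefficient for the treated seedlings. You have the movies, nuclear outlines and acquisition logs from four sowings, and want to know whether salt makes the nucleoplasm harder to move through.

**Possible cause.** If a few percent of the GFP moves slowly, those molecules linger in the beam, bleach deeply and have an outsized effect on recovery. A one-component fit can then report a lower coefficient, D, although the fast D is unchanged. Ignoring diffusion during the bleach also lowers D. Labs disagree on whether free GFP has a slow pool, so test your own nuclei.

**What to do.**

1. Model two pools inside each nuclear outline, with no flux across the boundary. Each obeys ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ, where c is concentration and k is bleaching rate. Start them uniformly at 1 − f and f, where f is the slow fraction.
2. Simulate the full 150 ms bleach and the logged imaging delay, adjusting k to match the first post-bleach profile. That image alone cannot initialise both pools.
3. Sum the pools over your measurement region and normalise as you did the data. Include imaging losses only if the data are uncorrected.
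4. Fit each condition by least squares with f = 0 first. Then free f and both coefficients, starting near 0.05, 50 µm²/s and 1 µm²/s. Try other starting values and include the tail.
5. Average residuals across nuclei and inspect the earliest frames. **Keep the slow pool only where it removes a reproducible mismatch.** If its coefficient is poorly constrained, share it across nuclei and check your conclusions with it fixed at 0.5 and at 1 µm²/s.
6. Compare the fast D and the whole-nucleus, pre-bleach f separately, resampling sowings for confidence intervals.
7. If possible, cross-check by fluorescence correlation spectroscopy, comparing one- and two-component residuals. A photobleaching D two to three times lower suggests an inadequate model.

**Limits.** A good one-component fit cannot exclude a small pool, and anomalous diffusion or photophysics can mimic one. Proteins with specific binding partners need reaction-diffusion models.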